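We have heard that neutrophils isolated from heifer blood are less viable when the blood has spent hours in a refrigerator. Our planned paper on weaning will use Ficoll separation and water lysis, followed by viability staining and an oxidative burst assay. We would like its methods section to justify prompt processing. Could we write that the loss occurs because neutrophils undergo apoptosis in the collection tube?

Start from what the stain sees. Cells pass through storage, then separation and lysis, and only then are measured. The observed loss therefore combines any damage expressed during the wait with any damage that appears during isolation.

Neutrophils are short-lived, and they probably do begin apoptosis in the tube. However, storage might instead leave them fragile, so that Ficoll and water lysis injure them. Both routes predict poorer preparations after longer waits, so staining at the end cannot distinguish them.

The effect itself can be stated firmly. With healthy heifer blood at 4°C, viability after isolation is near 90% through three hours and about 80% at six, when burst is also reduced.

Both explanations lead to the same procedure. Keep the blood steadily chilled, begin isolation within three hours of the first bleed, balance recorded delays across groups, and allow longer only after comparison with immediately processed paired tubes. Follow that procedure and write, "Isolation began within three hours because longer storage reduces the viability of isolated neutrophils, probably through apoptosis beginning during storage."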